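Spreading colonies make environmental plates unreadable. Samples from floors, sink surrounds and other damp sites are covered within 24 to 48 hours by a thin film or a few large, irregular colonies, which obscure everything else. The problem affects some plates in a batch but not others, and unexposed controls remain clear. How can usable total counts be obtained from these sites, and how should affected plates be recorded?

The likeliest cause is motile bacteria, usually Bacillus or sometimes Proteus or Pseudomonas, spreading across wet agar. Clear controls point to the sites as the source. Try these steps in order:

1. Reduce moisture. Dry plates in a clean cabinet for 15 to 30 minutes, sample when surfaces are driest, and incubate inverted.
2. Read early. Mark colonies at 18 to 24 hours, then daily until the usual endpoint.
3. For persistently wet sites, swab a measured area into neutralising diluent and plate tenfold dilutions to 1 in 10,000, which often dilutes spreaders out.
4. If spreading persists, use pour plates with a thin agar overlay, or Petrifilm. Avoid selective media, which lower the total count.

Running dried contact plates beside diluted swabs at the worst sites will show which you need. Trend the methods separately, since recovery differs.

Where spreading covers less than about a quarter of the plate, count normally, scoring each distinct spreader as one colony. Up to half, estimate from a representative clear area and flag the result. Beyond that, record "uncountable, spreading growth", never zero or "too numerous to count", and resample. Report any earlier reading as a minimum, with its incubation time, and keep affected plates in the dataset, because omitting them can make damp sites look cleaner.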